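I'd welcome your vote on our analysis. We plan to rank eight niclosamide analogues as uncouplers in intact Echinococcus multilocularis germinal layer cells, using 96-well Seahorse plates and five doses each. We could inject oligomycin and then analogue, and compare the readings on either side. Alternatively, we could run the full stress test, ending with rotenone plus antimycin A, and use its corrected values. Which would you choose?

The options differ in one assumption: the second trusts a pharmacological off switch to separate signal from background. A switch that works in familiar cells may do nothing in others, and the calculation will still return a number, having discarded the signal along with the background.

Your switch is the final inhibitor pair. Without a response to it, corrected basal respiration would lie near zero, and your ranking could reflect which wells happened to have the smallest denominators. Real uncouplers might also be rejected because their effect survived the inhibitors.

So take the first route. Intact germinal layer cells can be indifferent to rotenone plus antimycin A even though uncouplers raise their oxygen use, which leaves the mitochondrial share undetermined. This is a single laboratory's finding, of unknown cause, so check it once against vehicle with stocks proven on mammalian cells. Only a clear inhibited plateau would justify the correction.

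Use 1.5 µM oligomycin, and calculate (after − before)/before for each analogue injection, with FCCP and matched DMSO on every plate. Report each peak with its concentration. Then treat cells for an hour, starting at 10 µM, stain with 0.1 µM TMRE for 30 minutes, wash, and image about 30 aggregates per condition to confirm that membrane potential falls.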